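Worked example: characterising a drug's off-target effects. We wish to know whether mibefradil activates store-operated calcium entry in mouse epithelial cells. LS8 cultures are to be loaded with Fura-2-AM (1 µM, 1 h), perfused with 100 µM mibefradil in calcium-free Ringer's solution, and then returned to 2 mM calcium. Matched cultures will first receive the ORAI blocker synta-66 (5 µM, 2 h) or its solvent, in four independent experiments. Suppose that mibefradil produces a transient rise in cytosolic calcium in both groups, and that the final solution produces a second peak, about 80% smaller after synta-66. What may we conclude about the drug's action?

A cell entering calcium-free Ringer's solution loses its external supply while its pumps continue to work. When mibefradil then raises cytosolic calcium, that calcium must come from inside, most plausibly the endoplasmic reticulum. Much of it is exported, so the transient subsides and the stores remain depleted. STIM proteins gather at the plasma membrane over the next minute or so and open ORAI channels. Since the stores cannot refill from the bath, the cell is still in this state when calcium returns.

Restoring calcium could also produce a signal through membrane leaks or calcium-sensing receptors. To explain the result, these routes would have to supply most of the second peak. Yet synta-66 should block neither a nonspecific leak nor receptor-driven release, and both groups experience the same calcium step. Such routes could account for the remaining 20%, as could incomplete blockade, but hardly for the 80% that disappears. The preserved first transient also shows that two hours with the blocker has left the cells with stocked, responsive stores.

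The calcium-free wait might itself drain the stores enough to open ORAI channels. Over the few minutes usual for this protocol, however, passive loss is generally modest, and the drug-evoked transient shows that the stores still held calcium and that mibefradil released it. A run without mibefradil would measure this background, but it is unlikely to overturn the interpretation.

The reasonable conclusion is that 100 µM mibefradil releases calcium from intracellular stores in LS8 cells and thereby activates store-operated entry, with about 80% of the re-addition peak attributable to synta-66-sensitive ORAI channels. This does not imply that the drug opens ORAI directly, identify how it releases the stores, or establish the same effect at the much lower concentrations used to block T-type channels.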